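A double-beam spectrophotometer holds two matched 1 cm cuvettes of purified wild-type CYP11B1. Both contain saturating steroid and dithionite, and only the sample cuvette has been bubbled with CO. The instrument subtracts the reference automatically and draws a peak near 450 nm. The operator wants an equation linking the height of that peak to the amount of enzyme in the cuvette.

Let C be the enzyme concentration in µM and f the fraction that is reduced and binds CO. The ferric remainder, (1 − f)C, absorbs equally in both beams and cancels. Beer's law therefore gives

ΔA450 − ΔA490 = 0.091 × f × C.

The customary calculation sets f to 1. For CYP11B1, dithionite leaves f below 1 despite saturating substrate, and this trace cannot separate f from C. There are two solutions.

The first is to bring f to 1. Prepare fresh enzyme with 5 mM Cymal-5 as a substitute for steroid, and put enzyme-free buffer in the reference beam so that ferric protein stays visible. Scan after dithionite and again after CO. A maximal 448 nm band, with no residual 392 nm band or 420 nm bump, supports full conversion. Subtracting the scans then gives C = (ΔA450 − ΔA490)/0.091.

The second is to eliminate f by omitting reduction. With a Kd of 15 µM, 400 µM 11-deoxycorticosterone occupies 400/415 of the sites, or about 96%. Nearly all the enzyme is then high spin, so against buffer C ≈ A393/0.096. This assumes pure protein, a clean spin shift and a generic coefficient.

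Multiplying either C by the dilution gives the stock concentration.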